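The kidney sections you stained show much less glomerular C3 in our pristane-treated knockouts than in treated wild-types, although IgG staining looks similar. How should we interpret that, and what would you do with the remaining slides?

That pattern suggests immune complexes still deposit but activate less complement. My first bet is a subclass shift, since total IgG staining can hide replacement of complement-fixing IgG2a/c and IgG2b by IgG1. Alternatively, the knockouts may have less available complement or impaired activation.

I'd stain the remaining slides for IgG1, IgG2b, IgG2c (IgG2a in BALB/c), IgG3 and C1q, prioritising IgG2c, IgG1 and C1q if sections are scarce. Keep one for PAS, because less C3 needn't mean less injury. Include a secondary-only control and score at least 20 glomeruli per mouse blind, at identical, unsaturated exposures.

Less IgG2c and C1q would support a subclass shift. If subclasses and C1q match, look downstream by measuring serum C3 and complement activity, including untreated knockouts.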